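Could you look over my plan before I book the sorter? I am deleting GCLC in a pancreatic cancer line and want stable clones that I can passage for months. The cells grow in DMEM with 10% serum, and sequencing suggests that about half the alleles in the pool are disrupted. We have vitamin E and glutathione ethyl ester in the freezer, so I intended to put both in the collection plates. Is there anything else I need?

Put fresh 3 mM plain reduced glutathione and 100 µM β-mercaptoethanol in those plates, and continue both at every passage. Apoptosis is the main killer of these knockouts, so vitamin E targets the wrong process, while the ester cannot be trusted to replenish their glutathione. Do not drop the β-mercaptoethanol because a four-day test looks good, since colonies rarely develop on glutathione alone. Experience varies among labs, so once you have a verified clone, compare your proposed medium with this one by colony formation after 10 and 17 days.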